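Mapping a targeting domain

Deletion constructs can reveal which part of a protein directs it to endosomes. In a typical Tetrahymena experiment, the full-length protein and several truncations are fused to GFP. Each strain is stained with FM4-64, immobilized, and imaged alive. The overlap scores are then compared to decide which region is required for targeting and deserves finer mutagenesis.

A low score can implicate the wrong domain if that strain waited longer on the microscope. With time under a coverslip, especially in polyethylene oxide, more cells acquire apparent multivesicular phagosomes, whose accumulated dye enters the calculation.

Use fresh mounts for every construct. Before viewing GFP, examine FM4-64 throughout each cell for large bodies filled with smaller vesicles. Photograph and score only cells containing few or none, applying one rule to all strains and recording exclusions. Because the bias has not been quantified, confirm that differences between constructs persist at matched slide ages.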